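Anyone glancing at live/dead stains would think that lung slices survive a month of cold storage equally well with or without iron chelators. On rewarming, however, those stored with chelators have much weaker metabolism, possibly from a shortage of iron. Their intact cell membranes conceal the difference.

Gene activity can be just as deceptive. In Hydra with head and foot removed, a wound held open turns on head-promoting Wnt genes both in strains that sprout extra heads and in one that does not. Stronger inhibition may stop that strain further along.

In both cases the observation is true, but it stops short of the outcome being claimed.

**Exercise**

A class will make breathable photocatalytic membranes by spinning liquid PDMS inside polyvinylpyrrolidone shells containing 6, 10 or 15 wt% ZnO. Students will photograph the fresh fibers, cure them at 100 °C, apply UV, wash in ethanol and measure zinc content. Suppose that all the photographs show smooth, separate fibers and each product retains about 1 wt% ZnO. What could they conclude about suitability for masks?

**Solution**

Neither measurement tests the function wanted, and indirect signs can hold steady while that function disappears. The photographs, like the stain and the Wnt signal, report something necessary but insufficient. Surviving shell removal is the further demand, as restarting metabolism or building a head was. Calling these membranes breathable would credit the silicone with a shape that the shell supplied.

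The class could conclude only that spinning worked and some ZnO stayed. In this particular system, they should expect nearly airtight films at all three loadings, however little oxide remains. The particles may hinder crosslinking or encourage core and shell to mix, but neither is proven.

To keep the pores, they should spin a particle-free shell, cure for 24 hours at 100 °C and rinse three times in ethanol. Next they should immerse the supported mat in 0.1–0.35 mg/mL ZnO in isopropanol, supplying 4–14% of its mass, and apply 365 nm light at 5 mW/cm² for two hours. After rinsing and drying, they can claim mask-like airflow if they measure about 80–180 L/(m²·s) at 100 Pa.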